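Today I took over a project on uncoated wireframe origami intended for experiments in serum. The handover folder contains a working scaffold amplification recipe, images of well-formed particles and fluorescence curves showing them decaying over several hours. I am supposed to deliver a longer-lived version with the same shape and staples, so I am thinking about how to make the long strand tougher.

I will swap a fifth of each dNTP for its α-thio form, giving 160 µM ordinary and 40 µM modified. Survival is best near 15–20%, with about twice as many particles left after ten hours. A strong PCR band must not lure me higher. The enzyme copes with 50%, but the origami folds poorly there and is already affected at 35%, and surplus staples probably will not save it. Because this window is only roughly established, I will image my particles and test them in serum alongside an unmodified batch, reducing the share if unfolded scaffold increases.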